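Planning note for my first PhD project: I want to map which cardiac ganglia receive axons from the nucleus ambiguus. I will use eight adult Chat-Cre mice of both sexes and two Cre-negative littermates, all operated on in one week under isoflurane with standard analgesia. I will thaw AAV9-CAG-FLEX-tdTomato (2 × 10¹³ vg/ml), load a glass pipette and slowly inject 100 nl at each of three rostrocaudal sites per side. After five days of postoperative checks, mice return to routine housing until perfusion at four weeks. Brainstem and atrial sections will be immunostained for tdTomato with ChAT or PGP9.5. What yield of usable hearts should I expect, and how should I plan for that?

The ceiling is eight mapping hearts, since the two Cre-negative mice only test for leaky expression. Four weeks is normally adequate for labeling vagal terminals, especially with immunostaining, and six injections make a complete miss less likely. Spread to the cholinergic dorsal motor nucleus of the vagus could disqualify a heart, but the brainstem sections will reveal it.

The larger question is whether the mice reach four weeks. Each receives 600 nl, or 1.2 × 10¹⁰ vector genomes, with a strong promoter. Chat-Cre will activate expression in the ambiguus motor neurons serving the larynx, pharynx and esophagus as well as in the cardiac neurons. High AAV loads and sustained reporter overexpression can injure neurons, and bilateral injury here would impair swallowing and airway protection with no intact side to compensate.

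Acute surgical damage would be caught by the five days of checks. Expression, however, builds over two to four weeks, so weight loss, aspiration or breathing difficulty would emerge after close observation had ended. With all surgery done in one week, every mouse would have received the same dose before the first warning. Losses would therefore be correlated, and adding animals would offer little protection.

Ordinary surgical and targeting losses might leave five or six hearts, as a planning guess, while toxicity could leave few or none. The toxic threshold for this preparation is unknown, but nothing in the design excludes it, and tracing is generally feasible at much lower titers.

Delayed loss of most of the cohort is plausible enough to change the plan. The virus should be diluted about tenfold, to 2 × 10¹² vg/ml as a starting estimate. Two Cre-positive mice should then go first, followed for the full four weeks with daily weight and breathing checks against humane endpoints, with the rest injected only once these remain healthy and show labeled atrial terminals.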